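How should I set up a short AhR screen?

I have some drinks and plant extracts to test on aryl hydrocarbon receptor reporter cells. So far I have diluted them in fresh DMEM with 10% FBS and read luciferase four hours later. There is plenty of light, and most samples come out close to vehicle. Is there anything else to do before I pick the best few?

Rerun them without culture medium before discarding any. Your vehicle wells may already be strongly induced: DMEM alone can give a couple of hundred times the signal of PBS, even if the bottle never sees light. FBS damps that down, sometimes modestly and sometimes almost completely, leaving you an unreliable denominator.

Gently rinse the cells and apply non-toxic dilutions in warm calcium- and magnesium-free PBS, at 100 µL per well in a 96-well plate. Run triplicates alongside solvent-matched vehicle and a known agonist, each with and without the antagonist CH-223191 at 10 µM. After four hours at 37°C, make sure the cells are still attached, then lyse. Normalize to Renilla, or check viability separately, and divide by the average PBS vehicle value.

Retest your shortlist in pure adult human serum, another quiet background. The winner in one fluid can lose in the other, so say which you used.

This advice rests on limited carcinoma-cell work. You can see how much it matters for your line by comparing vehicle in all three fluids, with and without antagonist, over several days.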